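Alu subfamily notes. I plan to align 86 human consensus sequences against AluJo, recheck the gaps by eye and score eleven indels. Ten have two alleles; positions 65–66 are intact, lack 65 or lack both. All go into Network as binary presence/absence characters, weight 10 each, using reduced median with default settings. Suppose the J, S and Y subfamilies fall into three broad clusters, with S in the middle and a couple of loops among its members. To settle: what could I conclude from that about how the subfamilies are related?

Let's follow an Alu source element. It occasionally acquires an indel and passes it to its copies. Those copies then decay individually for millions of years, but the consensus averages that away, so we still score roughly the source's state.

At positions 65–66, our element could have lost one base and then the other, or both at once. Binary coding makes us choose a history, so could that choice create the clusters? It changes some distances by about one step and leaves the other ten markers alone. That could move a local branch or open a loop, but rearranging all three groups would require their separation to rest largely on this site. That is unlikely, and rerunning with the other coding would show it.

Our element might also acquire the same indel as a cousin, or receive it by gene conversion. Either can produce loops, so we cannot assign them a mechanism.

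We can conclude that the indels recover the broad J, S and Y grouping, with S intermediate. Taking J as oldest from independent evidence, since aligning to AluJo does not root the network, this fits S arising from J-like ancestors and Y from within S. The loops leave the exact branching order within S unresolved.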